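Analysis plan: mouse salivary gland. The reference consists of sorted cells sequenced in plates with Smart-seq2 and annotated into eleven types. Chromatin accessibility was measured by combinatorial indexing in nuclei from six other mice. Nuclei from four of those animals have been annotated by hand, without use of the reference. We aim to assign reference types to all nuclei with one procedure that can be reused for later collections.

A hasty analysis would train the joint embedding with an RNA-label classifier and report the sharper RNA clusters as better annotation. That addition usually leaves ATAC accuracy no better, and in GLUE it tends to lower accuracy even for types present in both assays.

Our primary analysis will therefore run GLUE without labels, using expression counts, peak counts and prior peak–gene links. Afterward, each nucleus will receive the most common label among its 30 nearest RNA cells.

Supervision will be a secondary analysis, trained with loss = GLUE loss + λ × RNA cross-entropy. Every weight, including the λ = 0 control, will use identical seeds and the same neighbor vote. The endpoint is balanced accuracy, the mean of per-type recalls, on hand-annotated nuclei of shared types. Two annotated mice will serve to choose λ, and the other two to evaluate it.

We expect the control to win, although an individual tissue can depart from the average. Supervision will be adopted only if its held-out gain exceeds the variation between runs.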